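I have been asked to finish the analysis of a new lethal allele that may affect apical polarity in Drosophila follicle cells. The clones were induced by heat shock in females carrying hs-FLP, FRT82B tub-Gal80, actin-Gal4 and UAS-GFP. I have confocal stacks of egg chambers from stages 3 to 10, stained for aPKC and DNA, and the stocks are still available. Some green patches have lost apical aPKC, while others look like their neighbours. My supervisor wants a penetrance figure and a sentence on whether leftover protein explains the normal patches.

Before explaining those patches, I need to know that they are mutant. From stage 6 onward, GFP can appear in follicle cells that still carry Gal80, probably because actin-Gal4 outgrows its repression. Counting every green cell could make a complete defect look partial. Patch size won't help, since a small patch could be a late clone or a leak.

1. I'll stage every chamber and base penetrance on those before stage 6. The older green cells get labelled "genotype uncertain".

2. For later stages, I'll make clones marked by loss of ubiquitin-driven nuclear RFP. I'll separate ovarioles gently with needles and pipette only after fixation, with 1000 µl tips.

3. Even then, damage can strip both marker and aPKC from healthy-looking cells, mimicking my phenotype. I'll look for twin spots, ignoring the naturally brighter polar and stalk cells, and distrust patches with residual marker or dimmed adjacent nurse cells. I'll exclude those with condensed DNA and diffuse nuclear signals. That may miss some, so I'll also examine identically handled ovaries that cannot form clones.

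4. The evidence for the leak is thin, so I'll measure it by stage in matched flies lacking FLP, keeping temperature, staining and imaging identical. Unshocked siblings could contain spontaneous clones. Any brightness cutoff must separate leaky cells from independently confirmed mutants.

5. With green fractions L in those controls and G in stage-matched experimental chambers, the mutant fraction is about m = (G − L)/(1 − L). The non-mutant share of green cells is f = 1 − m/G. If L were 0.1 and G were 0.25, complete penetrance would look like 67%. This is rough, assuming all mutants are green and both groups leak equally.

6. Finally, I'll compare penetrance with the RFP-marked clones at the same stage. If the normal-looking mutants vanish, they were probably mislabelled. If they remain, leftover protein is worth discussing.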